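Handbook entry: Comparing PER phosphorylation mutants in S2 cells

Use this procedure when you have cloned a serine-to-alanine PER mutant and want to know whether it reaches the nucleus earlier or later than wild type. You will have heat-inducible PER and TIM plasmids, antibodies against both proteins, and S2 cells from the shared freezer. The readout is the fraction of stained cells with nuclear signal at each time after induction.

Inducing PER and TIM alone can mislead you. TIM carries PER into the nucleus by binding importin α1, which seems scarce in some sublines. When transport is the slowest step, different mutants can look alike. Step 1 therefore matters most.

1. Test the cells before the mutants. Immunoblot for importin α1, and follow wild-type PER and TIM with either full-length importin α1 or empty vector. Earlier or fuller entry with importin means capacity is limiting.

2. For limiting or untested cells, add a fixed amount of constitutive importin plasmid to the two inducible plasmids. Keep matched wells without it, because excess may cover a mild defect. Avoid constructs lacking the importin-β-binding domain, which bind TIM more strongly but import poorly.

3. Set up controls to show that entry runs through TIM. PER with importin should remain cytoplasmic. TIM with importin should stain uniformly in up to about half of cells. Mutating TIM's nuclear localization signal should keep both proteins out despite supplementation.

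4. About two days after transfection, induce for 30 minutes at 37°C. Fix hourly from zero to four hours, then at six and eight, since supplemented entry may start before two hours.

5. Code the slides to prevent bias and count at least 100 cells per condition as cytoplasmic, uniform or nuclear. Compare onset and plateau within one subline, because capacity appears to differ between stocks.

6. If your cells already import efficiently, supplementation may be unnecessary. Verify dependence by importin α1 knockdown, which should strand PER and TIM in the cytoplasm while CLOCK remains nuclear.

If importin shortens the lag, report that import capacity contributes. The shortage is largely inferred from few replicates, and importin does not seem to limit period in flies. A real phosphorylation-dependent delay remains possible, so take claims about clock timing to pacemaker neurons.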